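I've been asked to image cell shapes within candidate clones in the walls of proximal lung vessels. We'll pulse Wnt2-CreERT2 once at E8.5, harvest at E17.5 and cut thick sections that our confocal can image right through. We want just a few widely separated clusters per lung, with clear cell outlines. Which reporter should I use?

Imaging depth would be most people's concern, but our sections are within reach. What catches my eye is the short induction, which will mark only some of the intended cells. Partial marking misleads when the unmarked remainder is taken to lie outside the population. With this driver, mTmG can label less than a tenth as many cells as R26R-EYFP, making real capillary descendants seem absent.

That error needs someone to be cataloguing fates or excluding one, though. My brief is to find isolated clusters, and clonal work is just where infrequent recombination helps. More labelling would make neighbouring clusters harder to tell apart.

I'll take the customary mTmG, which labels proximal vessels and puts its GFP in the membranes that I need to see. I'll give the single dose, locate well-separated green clusters, and collect a stack through each to trace the outlines.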